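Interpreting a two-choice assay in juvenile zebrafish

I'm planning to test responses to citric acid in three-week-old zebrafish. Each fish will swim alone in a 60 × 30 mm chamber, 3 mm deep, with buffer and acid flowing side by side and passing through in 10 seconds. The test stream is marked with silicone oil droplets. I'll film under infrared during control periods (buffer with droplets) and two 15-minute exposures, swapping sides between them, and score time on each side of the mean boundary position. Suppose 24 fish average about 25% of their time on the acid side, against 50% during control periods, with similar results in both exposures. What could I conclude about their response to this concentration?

Your scoring depends on position being a good guide to exposure, so I would compare how quickly the boundary is disturbed and restored. The chamber holds 5.4 mL, and a 10-second passage means about 0.54 mL per second, moving at 6 mm per second along its length. The depth-based Reynolds number is roughly 20, comfortably laminar. Diffusion during passage spreads the acid by only a few tenths of a millimetre at most, against streams 15 mm wide.

Stirring by the fish is the more serious candidate. A three-week-old is roughly 6–10 mm long and can briefly swim faster than the flow, dragging fluid a few millimetres when it crosses. However, in a 3 mm layer its eddies decay in about a second, and displaced water leaves within about ten seconds, so mixing cannot accumulate over an exposure containing 90 chamber volumes. To invalidate your scoring, the fish would have to keep much of the width mixed. Local disturbances are much likelier, and these would tend to blur a preference. Your droplet images will show their extent.

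A response to the droplets or a favourite side would have to explain a 25-percentage-point shift. The 50% occupancy with droplets alone argues against the first, and the preference following the acid after the swap argues against the second. That reversal also makes simple immobility an unconvincing explanation.

You could conclude that these juveniles avoid this concentration of citric acid in this buffer. They spend about three times as long on the buffer side, giving a preference index of about −0.5, with no evident loss of response in the second exposure. Using the mean boundary is a reasonable approximation. Report the stream's pH alongside its concentration, since the result does not distinguish acidity from citrate or identify the sense involved.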